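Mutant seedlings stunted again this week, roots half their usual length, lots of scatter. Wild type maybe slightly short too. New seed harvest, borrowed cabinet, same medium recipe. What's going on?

My first suspect is the borrowed cabinet. If wild type is slightly short too, the plates are probably under mild stress, and your mutant may be more sensitive to it. Temperature, light intensity, day length and drying from the fan can all differ despite matching settings. Put a logger beside the plates for 48 hours and measure light at shelf level. Aim for your old conditions, typically 21 to 22°C and about 100 µmol/m²/s. Shrunken agar, heavy condensation or stunting that follows shelf position would all point this way.

The new seed is a close second, and best explains the scatter. Fresh seed is often partly dormant, so roots start late and look short. Score germination daily, then mark root tips on day four and measure growth over the next two days. A normal growth rate means they simply started late. Stratify for four days at 4°C, or let the seed after-ripen dry at room temperature for about a month. Poorly filled or over-bleached seed also gives weak seedlings, so choose plump ones and keep bleaching to five to ten minutes.

The medium is less likely, but the same recipe can behave differently with a new lot of agar or MS salts. If either changed, pour plates with the old lot and check that the pH is 5.7.

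To separate these in about ten days, sow old and new seed of both genotypes side by side, about ten of each per plate, from one batch of medium. Put three plates in the borrowed cabinet and three in a trusted growth space, with matching tape. Stunting that follows the cabinet is environmental, stunting that follows the harvest is the seed, and poor growth everywhere suggests medium or sterilisation.

If only the new mutant seed stays bad, genotype a dozen seedlings and rebulk from verified stock alongside wild type. If it's the cabinet, keep those readings, because you may have found a useful conditional phenotype.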